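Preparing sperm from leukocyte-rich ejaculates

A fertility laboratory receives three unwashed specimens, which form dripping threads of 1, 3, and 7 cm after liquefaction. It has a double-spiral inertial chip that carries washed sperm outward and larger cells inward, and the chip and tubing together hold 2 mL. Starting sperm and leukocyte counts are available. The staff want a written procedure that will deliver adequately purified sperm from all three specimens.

Outlet counts arise from the positions that particles take across the channel, and those positions depend on the surrounding fluid. In viscous semen, even diluted 50-fold, the leukocyte-sized stream can shift outward so far that most of it enters the sperm outlet. Sperm focusing is unaffected, which makes recovery a misleading measure of success. The proposed cause is residual gel occupying the inner wall.

Repeated passage appears to disrupt and discard this material. One or two conditioning passes therefore precede useful purification, and a single-pass procedure stops too early.

1. Classify threads as low (up to 2 cm), intermediate (2-4 cm), or high (over 4 cm). Here, the 1 cm specimen should separate immediately, as washed cells do. Expect the other two to need conditioning.
2. Make an approximately 50-fold dilution. During validation, add fluorescent 10-µm leukocyte surrogates and 6-µm sperm tracers.
3. Budget for the volume to halve with each pass. A 50 mL start leaves about 3 mL after four, above this system's 2 mL dead volume. A fifth pass or added parallel chips may require a larger start.
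4. Maintain the flow rate optimized for washed cells. Schedule four passes, returning the outer fraction to the inlet and rejecting the inner.
5. Count beads and sperm at every stage, and confirm by imaging that the large beads regain the inner wall.
6. End processing when the purity specification is met. Persistent failure to focus calls for further dilution or prewashing.

For each pass, let c be the number of large beads in the outer output divided by the number loaded. Cumulative carryover equals c1 × c2 × … × cn. Early terms may approach one while later terms are much smaller, so no single value represents them all.

The mechanism remains unconfirmed, and experience covers one design and limited donor material. Each laboratory should verify removal using actual leukocytes. The procedure does not enrich for living or motile sperm.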